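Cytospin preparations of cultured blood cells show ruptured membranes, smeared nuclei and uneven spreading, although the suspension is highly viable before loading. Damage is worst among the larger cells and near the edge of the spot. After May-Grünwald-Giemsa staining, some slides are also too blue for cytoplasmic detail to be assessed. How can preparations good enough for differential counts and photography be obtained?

The damage is most likely from excessive force, which affects large cells first. Spin at about 300 to 400 rpm for 5 minutes with low acceleration. Load 30,000 to 50,000 cells in 100 to 150 µL of PBS with 2% BSA, since protein cushions them. Compare 200, 300 and 500 rpm on one sample. If edge damage persists, check funnel and filter card seating, and pre-wet the card. Hand smears in serum are a good fallback.

Air-dry promptly and fix in fresh methanol. Excess blue usually reflects alkaline rinsing or overstaining, so use pH 6.8 buffer for dilution and rinsing. Try May-Grünwald for 5 minutes, then fresh 1:20 Giemsa for 10 to 15 minutes. Existing blue slides often improve after a few more minutes in buffer.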